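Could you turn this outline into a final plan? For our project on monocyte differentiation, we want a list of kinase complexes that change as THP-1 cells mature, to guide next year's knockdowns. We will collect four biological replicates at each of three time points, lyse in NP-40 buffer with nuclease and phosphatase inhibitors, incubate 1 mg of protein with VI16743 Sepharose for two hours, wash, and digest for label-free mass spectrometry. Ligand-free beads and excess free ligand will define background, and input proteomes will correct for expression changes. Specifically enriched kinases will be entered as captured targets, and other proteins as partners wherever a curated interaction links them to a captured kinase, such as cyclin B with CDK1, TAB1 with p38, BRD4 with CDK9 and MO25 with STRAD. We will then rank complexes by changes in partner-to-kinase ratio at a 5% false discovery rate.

A protein can be specifically enriched on these beads without being attached to a kinase. Immobilized inhibitor is typically present at high micromolar to millimolar concentrations within the resin, while most of these proteins are nanomolar in lysate. Even a micromolar off-target interaction could therefore recover as much protein as a real complex does. Free ligand would displace both, and blank beads would bind neither.

BRD4 is the example that worries me. Its bromodomains accept several kinase inhibitor scaffolds, so VI16743 could capture it directly, although I cannot be sure that it does. Since only part of the CDK9 pool carries BRD4, modest direct binding could dominate the ratio. A change in bromodomain availability during maturation would then resemble complex remodeling, survive input correction and send you toward the wrong knockdown. The curated link would only make that error more convincing.

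Cyclin B, TAB1 and MO25 are much less suspect, as they lack comparable inhibitor-binding pockets. Cyclin B will probably fall as the cells stop dividing, which your input proteomes should help explain. Nuclease addresses bridging through DNA, and phosphatase inhibitors limit changes after lysis. Weak complexes may dissociate over two hours, but that mostly shortens the list. Four replicates should resolve large changes, although the false discovery rate says nothing about how a protein reached the beads.

Run the twelve samples as outlined, adding a pulldown with about 10 µM JQ1 and a matched vehicle to pooled lysate from each time point. If BRD4 falls while CDK9 holds steady, its capture depends on its bromodomains, and you should withhold that pair from the ranking. Also mark any other partner with a nucleotide or drug-binding pocket as a possible direct target, and choose next year's knockdowns from the ranked complexes that remain.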